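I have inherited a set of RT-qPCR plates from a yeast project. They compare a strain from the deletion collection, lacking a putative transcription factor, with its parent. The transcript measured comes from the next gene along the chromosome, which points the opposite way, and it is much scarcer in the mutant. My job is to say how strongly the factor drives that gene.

Collection strains come from replacing whatever lies between two homology arms, chosen using the annotation of the day. If that stretch included the neighbor's promoter, its transcript could vanish without any regulation being involved. More plates would only repeat the error.

So I will first locate the construction primers' arms in the parent genome and inspect both strands between them. If the neighbor or its control region is cut, I will report a combined disruption, make a smaller deletion within the factor's coding sequence, sequence its junctions, and measure the transcript again.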